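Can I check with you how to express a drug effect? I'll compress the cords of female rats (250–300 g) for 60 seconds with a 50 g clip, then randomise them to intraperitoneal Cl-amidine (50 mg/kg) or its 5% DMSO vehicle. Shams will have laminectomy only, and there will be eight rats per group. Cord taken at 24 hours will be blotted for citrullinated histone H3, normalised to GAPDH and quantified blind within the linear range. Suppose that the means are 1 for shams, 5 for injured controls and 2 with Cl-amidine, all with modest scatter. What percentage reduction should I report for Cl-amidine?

Let's put the three means on the board: sham is 1, injury with vehicle is 5, and injury with Cl-amidine is 2. The drug lowers the signal by 3 units. If we divide by the whole injured signal, we get 3/5, or 60%. If we divide by the 4 units that injury added, we get 3/4, or 75%. Both are valid, but they answer different questions.

Now, if our figure proved misleading despite tidy blots, where would we look? One candidate is the vehicle, since the shams receive no injection and cannot reveal whether DMSO shifts citrullination. Both injured groups receive it, though, so the 60% comparison is already matched. Only the sham-subtracted figure is exposed. Even if vehicle moved the sham value to 0.5 or 1.5, we would get about 67% or 86%, and shifts that large are unlikely from a small intraperitoneal dose of 5% DMSO.

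We might also look at GAPDH, because injured cord loses cells and gains blood and leukocytes. Both compressed groups share that injury, however. To create the whole drug effect, GAPDH would have to be 2.5 times higher in treated samples for the same loading. That is unlikely and would be obvious in the raw bands.

So we report that Cl-amidine reduced GAPDH-normalised citrullinated histone H3 by 60% relative to vehicle-treated injured rats at 24 hours, with a confidence interval calculated from the individual animals. We can add that this corresponds to removing 75% of the injury-induced rise above sham, provided we label it explicitly and show all three means.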